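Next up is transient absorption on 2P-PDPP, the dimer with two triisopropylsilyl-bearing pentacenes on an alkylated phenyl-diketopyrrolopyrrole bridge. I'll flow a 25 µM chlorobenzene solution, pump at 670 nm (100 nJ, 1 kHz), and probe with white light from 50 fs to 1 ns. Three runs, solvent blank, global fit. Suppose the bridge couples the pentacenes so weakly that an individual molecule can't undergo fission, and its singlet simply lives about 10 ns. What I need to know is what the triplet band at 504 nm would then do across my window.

Essentially no triplet band would grow in at 504 nm. Any signal there would be overlapping singlet absorption or bleach, appearing with the pump and, after early relaxation, fading by only about 10% by 1 ns.

Could fission between separate molecules supply triplets instead? At 25 µM, with a diffusion limit of roughly 10¹⁰ M⁻¹ s⁻¹, encounters come about every 4 µs, so only around 0.03% of singlets meet a partner within my window. These bulky, soluble molecules are unlikely to aggregate at this dilution. Intersystem crossing can claim only part of the 10% that decays. The global fit should therefore show one dominant, long-lived singlet spectrum.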